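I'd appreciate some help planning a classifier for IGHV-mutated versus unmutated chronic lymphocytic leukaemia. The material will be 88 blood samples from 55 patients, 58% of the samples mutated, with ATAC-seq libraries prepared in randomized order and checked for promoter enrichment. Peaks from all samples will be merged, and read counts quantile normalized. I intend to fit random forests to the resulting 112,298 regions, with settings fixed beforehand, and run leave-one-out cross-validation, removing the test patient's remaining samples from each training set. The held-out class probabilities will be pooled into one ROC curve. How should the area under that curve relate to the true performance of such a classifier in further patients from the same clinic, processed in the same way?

Let's follow a sample to the ROC curve and ask what could help the classifier here but not in future patients. Anticoagulant, waiting time and any freezing can stress the cells, detergent exposes mitochondrial DNA, and Tn5 and PCR favour certain sequences. Fragile CLL cells might even respond differently by subtype. But we randomize preparation, check quality and will treat future samples identically, so these effects should add noise or carry over.

Next, we have 112,298 features and only 55 patients, so the forest can certainly fit chance patterns. To inflate our score, though, those patterns must predict a patient it has never seen. We remove all that patient's samples and fix the settings beforehand, so overfitting can lower performance but won't systematically flatter it.

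We do merge peaks and normalize across everyone, which lets the test sample slightly influence the features. Neither step uses IGHV labels, and one patient contributes little, so this leakage should be negligible. Choosing regions by subtype difference before cross-validation would be another matter.

We should therefore expect the area to be an approximately unbiased estimate of performance in further patients from this clinic. If anything, it will be slightly pessimistic, because holding out a patient shrinks the training set and tilts it against that patient's class. Its precision reflects 55 patients rather than 88 samples, so true performance could fall somewhat on either side.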